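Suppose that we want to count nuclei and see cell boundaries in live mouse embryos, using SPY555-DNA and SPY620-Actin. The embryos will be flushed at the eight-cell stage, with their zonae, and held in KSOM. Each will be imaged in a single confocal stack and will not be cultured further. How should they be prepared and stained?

Harm to later development, the usual concern with DNA dyes, is irrelevant because the experiment ends with the stack.

A covering left in place during staining should prompt a moment's thought, since a porous layer is no guarantee of a bright specimen. Mouse zygotes, for example, reportedly label much better with these dyes once acid Tyrode's has removed the zona. The reason is unknown, and that advice is specific to the one-cell stage.

These embryos have eight cells. Later cleavage stages already have a working procedure with these dyes, in which no zona removal is described, and counting calls for nothing beyond it. We therefore leave the zona on and stain for one hour with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000. We then move the embryos into medium containing each dye at 1:5,000, set the exposure in the normal way, and collect the stacks.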